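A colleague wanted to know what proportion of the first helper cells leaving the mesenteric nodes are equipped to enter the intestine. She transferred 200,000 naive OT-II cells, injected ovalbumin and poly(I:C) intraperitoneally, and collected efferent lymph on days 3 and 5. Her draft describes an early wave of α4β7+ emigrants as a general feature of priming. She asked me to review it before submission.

The usual approach is to transfer plenty of cells and assume that competition makes any α4β7 estimate conservative. This gets the direction wrong. Compared with 5,000 cells, inputs of 50,000 or more enrich day 3 mesenteric nodes for α4β7+ donors, an effect that has worn off by day 5. Her wave is therefore probably exaggerated. Its subsequent fall cannot tell her by how much, because the response itself changes with time.

I recommended identically immunized groups receiving 5,000, 50,000 and 200,000 cells, with nodes taken on both days, since early circulating cells are too sparse at the bottom dose. She should report each day's high-minus-low difference in percentage points with its confidence interval. CXCR5+ frequency is not expected to move detectably, and neither is relative egress, calculated as donor cells per gram of blood over donor cells in nodes.

She can keep the large transfer for lymph collection if she shows the low-dose node control and calls the early phenotype dose-dependent. Its cause remains unsettled, and other regimens need their own check.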